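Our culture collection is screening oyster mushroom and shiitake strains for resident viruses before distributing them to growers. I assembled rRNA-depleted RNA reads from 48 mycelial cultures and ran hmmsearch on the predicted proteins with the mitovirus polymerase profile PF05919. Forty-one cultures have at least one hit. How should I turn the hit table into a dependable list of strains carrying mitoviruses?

The usual approach is to keep long matches with tiny E-values, but these can include the fungus's own proteins. PF05919's source alignment has contained reverse transcriptase (RT) relatives, and fungal mitochondria often transcribe group II introns encoding just such proteins.

Make two profiles compete instead. Build a phylogeny of the source alignment, identify its viral RNA polymerase (RdRp) and RT branches from well-characterized members, and train one profile on each. For every hit, subtract the RT bit score from the RdRp bit score and retain clearly positive results. Known examples of both enzymes, left out of training, will show which margins are too narrow to call. Should your release lack an RT branch, use an external RT profile for the comparison.

Discard anything that BLAST strongly matches to RT or PalmScan calls RT-like. Then ask for two more supporting results, for example a PalmScan RdRp core and an RdRp domain score above 50.

List strains with surviving contigs as candidate carriers, and check their DNA to distinguish infection from transcribed integrated copies.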